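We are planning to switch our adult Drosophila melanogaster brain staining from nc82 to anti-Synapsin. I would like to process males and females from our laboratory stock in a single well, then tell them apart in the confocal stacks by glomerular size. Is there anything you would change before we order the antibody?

Look first at the ring surrounding the mushroom body peduncle, the arch over the central complex and their lateral junction, which signal male enlargement more strongly than the glomerulus DA1. Add the pars intercerebralis on the dorsal midline. With nc82, these four visibly larger male regions let trained observers sex unregistered stacks essentially perfectly. That accuracy may not carry over to Synapsin. Learn the regions on labelled brains, then blindly score about 20 identically Synapsin-stained brains per sex. Share a well if nearly every call is right; otherwise keep separate wells.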